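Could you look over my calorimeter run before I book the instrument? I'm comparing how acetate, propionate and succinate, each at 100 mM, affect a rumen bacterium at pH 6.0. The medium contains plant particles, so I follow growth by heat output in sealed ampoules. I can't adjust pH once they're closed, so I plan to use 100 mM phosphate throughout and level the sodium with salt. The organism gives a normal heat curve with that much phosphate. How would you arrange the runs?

An acid's effect on growth can depend heavily on the buffer around it, even when that buffer alone changes nothing. Partial inhibition can become complete, and slight stimulation can become suppression. Your heat curves would record the combined effect, which your acid-free curve cannot predict.

1. Run all three acids and an acid-free medium at 0, 10, 50 and 100 mM phosphate. These sixteen conditions are the essential part. Repeat them with three independent cultures and include uninoculated ampoules. If channels are scarce, keep each acid alongside its matching control.

2. Adjust each finished medium to pH 6.0. Measure it after sterilizing and gassing, and again on opening.

3. Work out ionic strength, I = ½Σcz², from each ion's molarity c and charge z, counting counterions and titrant. Get the charged fractions from base/acid = 10^(pH − pKa). At 100 mM, expect roughly 0.10 M from sodium acetate or propionate, 0.25 M from succinate and 0.13 M from phosphate.

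4. Drop the sodium levelling, which leaves ionic strength unequal and may add stress. Give each acid a separate sodium chloride control of equal ionic strength. If an interaction appears, also run that acid with salt replacing phosphate at equal ionic strength.

5. Take blank-corrected heat over a fixed period and divide it by the acid-free value at the same phosphate level. Look for ratios that shift, and fit heat against acid, buffer and their interaction. Model ionic strength separately, because those factors largely determine it.

6. Adopt the lowest phosphate level that keeps pH within about 0.3 units, checking that adjacent levels agree. If pH slips, first reduce the fermentable substrate or stop earlier. Report conflicting levels individually with final pH, because drift may explain them.

The evidence here is limited and comes from turbidity, and ionic, osmotic and phosphate-specific causes remain unresolved. Let your own series show whether even 50 mM is acceptable.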